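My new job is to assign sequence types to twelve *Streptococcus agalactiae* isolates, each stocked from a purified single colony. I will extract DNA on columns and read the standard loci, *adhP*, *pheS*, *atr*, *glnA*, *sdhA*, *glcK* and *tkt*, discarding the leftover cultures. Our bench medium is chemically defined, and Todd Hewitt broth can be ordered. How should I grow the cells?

Mixed isolates would muddle the traces, but these stocks are colony-purified. What catches my eye is the chance to multiply under nutritional strain before analysis, because whichever variant copes best becomes overrepresented. A cloned phage-defence operon can come back broken from an ordinary cloning host, possibly because working copies harm that host. Here, one to three overnights in defined medium can enrich mutants of *fabT*, which encodes the fatty acid synthesis repressor. For growth measurements, I would preculture in Todd Hewitt and check that gene.

To mislead me, though, the selected change must affect what I read, and *fabT* is not among my seven loci. Even a culture consisting entirely of *fabT* mutants would have its parent's sequence type. I will grow each isolate overnight in our bench medium, extract the DNA and type it as usual.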